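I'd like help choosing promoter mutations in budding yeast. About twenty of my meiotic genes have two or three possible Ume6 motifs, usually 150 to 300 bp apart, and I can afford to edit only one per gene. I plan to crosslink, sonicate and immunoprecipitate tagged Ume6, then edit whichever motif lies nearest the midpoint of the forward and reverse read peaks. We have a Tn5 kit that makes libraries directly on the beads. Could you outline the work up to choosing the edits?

Your choice of edits rests on strand separation, so make these libraries by adapter ligation. With ligation, forward 5′ ends fall left of a bound site and reverse ends fall right. For Ume6 in crosslinked, sonicated chromatin, on-bead tagmentation puts many ends on the wrong side. It also favors long inserts and Tn5's preferred sequences. How much error this adds to called coordinates is unsettled, but it degrades the very signal you will use to choose between motifs.

1. Sonicate the crosslinked chromatin to 100–500 bp and immunoprecipitate Ume6, using duplicate cultures.
2. Ligate adapters to the sonicated ends with a standard ChIP-seq protocol. This step matters most, since it adds no new cuts.
3. Sequence, align and keep the 5′ end positions separately for each strand.
4. Plot those ends around strong, isolated Ume6 motifs elsewhere in the genome. Use a 200 bp window to see the separation and a 2 kb window to see broad flanking signal that the narrow view hides. Leave your twenty promoters out of this plot, as clustered sites can confuse it.
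5. Measure the distance d between the forward and reverse peaks. Shift each strand inward by d/2 and take the summits of the combined signal.
6. At each promoter, choose the motif that the summit favors in both replicates. Mark the promoter as unresolved if the replicates disagree or the summit lies between candidates.

Don't try to rescue the kit with extra Tn5, which barely reduces the flanking signal. Commercial enzyme gives somewhat less of it than homemade enzyme, but it stays prominent and the sequence bias remains.

For unresolved promoters, use ChIP-exo 5.0. It ligates the first adapter and then trims toward the crosslink with an exonuclease, giving near-base resolution with little flanking signal. Start with the ligation libraries, and order edits for the promoters they resolve.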